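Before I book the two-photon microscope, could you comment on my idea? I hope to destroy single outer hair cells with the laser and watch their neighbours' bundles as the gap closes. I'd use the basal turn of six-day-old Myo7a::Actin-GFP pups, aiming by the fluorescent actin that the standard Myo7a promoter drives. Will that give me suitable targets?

No. In those pups, inner hair cells glow clearly, but basal outer hair cells are essentially unlabelled. Counterstain a few day-six cochleae for the hair cell marker MYO6, image at fixed settings, and count the green fraction of inner and outer cells separately in each turn. If inner cells are bright and your targets are dark, try another driver, such as Myo15 regulatory elements. It might do no better, so score it identically and check onset, other cells and hearing. Book the microscope once a driver reveals your basal targets at day six.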